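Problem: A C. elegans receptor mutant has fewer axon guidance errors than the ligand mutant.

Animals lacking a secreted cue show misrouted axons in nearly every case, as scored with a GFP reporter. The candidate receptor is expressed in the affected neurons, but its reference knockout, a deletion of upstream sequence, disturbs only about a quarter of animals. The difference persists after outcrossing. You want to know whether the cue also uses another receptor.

Check first: The knockout may still make receptor. An upstream deletion can lower transcription while sparing the coding sequence, and a little protein may guide most axons correctly. A double mutant will not settle this, because genes in either the same pathway or a parallel one can enhance a partial allele.

Remedy:

1. Blot animals collected while these axons grow, alongside wild type and a confirmed null if one exists. Check which products the antibody recognizes. Total mRNA is no substitute.
2. If doubt remains, delete the coding region or disrupt an essential exon common to all isoforms, and verify that the protein is gone. This is the step that matters most.
3. Score the new allele, reference allele, ligand null and wild type together for frequency and severity of misrouting. Confirm with another axon marker and a rescuing transgene.

If the new allele matches the ligand null, the gap needs no second receptor, though a co-receptor remains possible. If it stays milder, use it to build doubles with other candidates.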